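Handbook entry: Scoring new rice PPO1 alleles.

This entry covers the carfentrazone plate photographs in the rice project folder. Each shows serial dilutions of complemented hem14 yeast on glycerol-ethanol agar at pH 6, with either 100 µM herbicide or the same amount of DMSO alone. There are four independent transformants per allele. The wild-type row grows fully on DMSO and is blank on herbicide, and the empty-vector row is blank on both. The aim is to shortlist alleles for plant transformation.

1. Look at wild type first. Yeast can keep growing on a potent PPO inhibitor when the pH is unsuitable or the dose is too low, and hundreds of times the enzyme IC50 may be needed. Growth then says nothing about resistance. Here wild type grows on solvent and fails on herbicide, so the conditions already discriminate. Score the existing plates without changing pH or dose.
2. Confirm that each allele grows on DMSO alone, because a poorly functioning enzyme could otherwise be mistaken for a sensitive one. The blank empty-vector row shows that growth depends on the introduced PPO.
3. Record the last dilution that grows on each plate, and count the steps lost on herbicide. Comparing each strain with itself allows for differences in inoculum and vigor.
4. Shortlist alleles that consistently lose fewer steps than wild type across the four transformants, since one unusual transformant may carry a host mutation.
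5. Send those alleles for plant testing, because plate growth does not tell you what field rate a crop will survive.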